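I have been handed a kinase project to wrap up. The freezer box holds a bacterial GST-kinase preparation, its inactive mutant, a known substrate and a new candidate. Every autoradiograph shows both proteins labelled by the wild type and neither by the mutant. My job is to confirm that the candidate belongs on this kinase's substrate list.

A GST-kinase preparation can label proteins that the untagged kinase leaves alone, while treating its known substrate normally. My mutant cannot expose this, since it loses both activities.

I'll split one batch, cleave half, remove GST and protease, and mock-treat the rest. Then I'll assay both substrates side by side at equal enzyme molarity, within the linear range, and divide background-corrected candidate signal by known-substrate signal. Similar ratios support listing the candidate as an in vitro substrate. Losing only the candidate means its labelling depended on the tagged preparation. Losing both suggests enzyme damage.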